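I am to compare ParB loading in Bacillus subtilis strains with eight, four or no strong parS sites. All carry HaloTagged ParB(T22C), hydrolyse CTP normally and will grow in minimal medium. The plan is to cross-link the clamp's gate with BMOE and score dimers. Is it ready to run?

I would be judging traffic by how many molecules occupy one state. That number also depends on departures, so a busy state can look empty. Fly cells given latrunculin take in and release dextran more slowly, and long labelling hides the entry defect.

My state is the closed gate, which hydrolysis presumably reopens quickly. In cells this dimer is barely detectable even with every parS site, so all three strains would look unloaded. Blocking hydrolysis with E78Q won't help, since that mutant closes largely without parS.

Neither version measures loading, so the plan must change. I'll keep normal hydrolysis and run ChIP-qPCR with anti-ParB serum, measuring recovery relative to input at each parS site, its flanks and a distant locus. The strain lacking parS will be my baseline.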